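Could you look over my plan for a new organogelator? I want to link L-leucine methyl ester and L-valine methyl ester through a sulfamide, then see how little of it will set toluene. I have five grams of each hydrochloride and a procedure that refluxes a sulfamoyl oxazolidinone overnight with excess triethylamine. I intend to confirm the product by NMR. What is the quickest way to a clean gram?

Most people would run that reflux, pass the product through silica and dismiss any extra NMR lines as a trace impurity. However, hot base can scramble the α-centres, leaving up to about half the product as a diastereomer that may gel differently. A plug is unlikely to remove it. The evidence comes only from aspartate and glutamate derivatives, but your esters are enolizable too.

I would heat the leucine salt, 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride for 24 hours at 60 °C, using a gas trap and no base. Evaporate, stir with ether for an hour, filter and concentrate. Dissolve this sulfamoyl chloride at 0.14 M in dichloromethane with 1.1 equivalents of the valine salt. Chill in ice, then add 1.3 equivalents of triethylamine. Give it 30 minutes at room temperature, recooling and topping up toward 2.1 equivalents if it stalls. Wash with acid and brine, then chromatograph.

Before testing gels, inspect crude and purified samples for paired α, β and carbonyl carbon signals, and quantify any second isomer from resolved methoxy protons.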